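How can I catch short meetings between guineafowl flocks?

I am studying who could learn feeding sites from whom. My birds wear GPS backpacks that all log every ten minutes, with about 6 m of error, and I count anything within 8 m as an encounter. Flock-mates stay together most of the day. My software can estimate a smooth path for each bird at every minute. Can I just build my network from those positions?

Check each pair's estimated daily rate against its raw rate first, counting a ten-minute window once if any minute is close. Tally gains and losses separately within and between flocks.

Individually smoothed paths reveal rare meetings, but they can also shift flock-mates beyond 8 m for whole windows. Constant companions can lose more encounters than they gain. Look at the estimated separations whenever the fixes show birds together. Use the paths to find rare links, and report raw rates alongside them wherever flock-mates' encounters disappear.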